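Dear colleague,

Medium from cultured intestinal worms can pass an endotoxin test while carrying mycoplasma. The test responds to lipopolysaccharide, a surface molecule that these bacteria lack, so they travel unnoticed into the vesicles collected from that medium.

Groundwater DNA surveys have a similar weakness. Published contaminant lists mostly name bacteria, so stray archaea survive the filtering and get credited as residents. Each screen knows one version of its target, and the others end up misattributed. Now for your proposal.

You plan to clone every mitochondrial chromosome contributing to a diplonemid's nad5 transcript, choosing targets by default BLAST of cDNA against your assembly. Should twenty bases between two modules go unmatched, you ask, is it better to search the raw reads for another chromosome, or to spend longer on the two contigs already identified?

Your search also knows just one version, and will call an altered one absent. It needs near identity as the endotoxin test needs lipopolysaccharide, and leftover bases, like those archaea, invite a false origin. You could chase a chromosome that doesn't exist.

Take the second course. Diplonemid module ends often carry dense A-to-I and C-to-U editing, which halts alignments and mimics a missing mini-module. Extract about thirty genomic bases beyond each match, in transcript orientation. Extend both neighbours without gaps, accepting genomic A opposite cDNA G and genomic C opposite cDNA T. If they account for the stretch, enlarge those modules. Otherwise, search all contigs and raw reads with the same tolerance.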